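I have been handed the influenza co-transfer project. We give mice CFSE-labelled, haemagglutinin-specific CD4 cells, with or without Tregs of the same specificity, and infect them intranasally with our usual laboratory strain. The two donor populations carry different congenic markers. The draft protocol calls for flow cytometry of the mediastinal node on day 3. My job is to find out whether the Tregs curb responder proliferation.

A quick answer from that node could say that Tregs boost a response they actually suppress. I would only see cells that had stayed. Controls export their divided responders, whereas Tregs seem to keep them in place. Tregs may also begin dividing about a day behind the responders, so early on I could find higher counts and weaker CFSE in the Treg group.

First I need a pilot with responders alone, to locate the first divisions, their appearance in the spleen and the drop in node numbers. Unless it says otherwise, I will harvest both groups on days 3, 4 and 5, using five mice per group each day.

From each mouse I will take the mediastinal node, spleen, lungs and a non-draining popliteal node. I want absolute responder numbers, so I will add counting beads and exclude donor Tregs by their marker.

Next I will lay out CFSE profiles by organ and day. Where there are enough undivided and divided cells to fit, the expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. That correction cannot recover emigrants. The dye also runs out by about nine divisions, so late samples may understate suppression.

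Low counts could reflect death or poor homing, so I will stain for Annexin V, viability and, as this is a Th1 response, CXCR3.

Then I will read the organs together. Extra divided cells in the node with fewer in spleen and lung would suggest retention. Treg nodes still filling while control nodes empty would suggest delayed exit. To claim reduced proliferation, I want brighter CFSE, lower counts across sites and unchanged apoptosis.

The evidence for retention is narrow and indirect, so I will add both groups on the egress blocker FTY720, given daily from just before infection. If divided responders are nearly absent from the spleen and the proliferation deficit remains, exit is an unlikely explanation.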